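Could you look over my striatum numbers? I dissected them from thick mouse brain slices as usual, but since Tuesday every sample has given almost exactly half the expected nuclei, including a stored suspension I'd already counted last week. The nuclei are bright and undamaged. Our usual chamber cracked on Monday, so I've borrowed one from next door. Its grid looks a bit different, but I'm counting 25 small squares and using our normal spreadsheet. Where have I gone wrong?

Your spreadsheet almost certainly assumes the old chamber's volume. The stored suspension halving too clears your dissection, and an exact twofold change suggests depth, such as 0.1 mm instead of 0.2 mm, although square size may also differ.

1. Read the depth and square area etched on the borrowed chamber, and compare them with the spreadsheet. Confirm which squares that area describes, since it usually means the smallest.
2. Multiply the area of one counted square in mm² by 25 and by the depth in mm to get microliters. Nuclei per mL is your count divided by that volume, times 1,000, times any dilution.
3. Recount the stored suspension with the proper coverslip seated. If it's still low, check the grid with a stage micrometer or try another chamber.

Once it matches, recalculate everything since Tuesday from your raw counts.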